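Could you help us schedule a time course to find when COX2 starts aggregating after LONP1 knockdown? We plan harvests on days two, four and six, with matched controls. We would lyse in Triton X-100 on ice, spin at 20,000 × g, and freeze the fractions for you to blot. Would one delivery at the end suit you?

Your timing rests on reading a whole fraction as one substance, and whatever travels with that substance will inflate it. Dye measurements on virus-like particles go wrong this way, because accompanying vesicles can hold most of the label. Your pellets will include easily dispersed COX2, probably from membranes or loose aggregates, so you could assign an onset to resistant aggregation that never occurs.

After LONP1 depletion, sonication largely frees COX2, while aggregated matrix proteins such as CLPX stay insoluble. One delivery is fine, but book a sonicator for every harvest. Give half of each lysate eight 5-second pulses on ice before spinning, and send fractions from both halves. We'll check that CLPX stays pelleted, and date onset from any COX2 excess that survives.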